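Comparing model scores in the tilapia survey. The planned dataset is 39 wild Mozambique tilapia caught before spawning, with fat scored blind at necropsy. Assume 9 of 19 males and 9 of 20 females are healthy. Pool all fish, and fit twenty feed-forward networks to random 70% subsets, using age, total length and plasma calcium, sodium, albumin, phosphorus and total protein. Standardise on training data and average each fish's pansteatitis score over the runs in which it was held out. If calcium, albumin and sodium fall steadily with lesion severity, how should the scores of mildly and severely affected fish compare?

The signal begins as a fall in plasma calcium, albumin and sodium with worsening lesions. Much of the calcium travels bound to protein, so calcium and albumin partly carry the same information, while sodium contributes a more separate signal. All three remain in the plasma when the cells are removed.

Calcium also has another carrier. Before spawning, females produce vitellogenin, which raises total calcium, phosphorus and protein, so a mildly diseased female could resemble a healthy male. Males also tend to be larger. To reverse the overall ordering, however, these differences would need to outweigh all three disease trends and be unevenly distributed across severity grades. Disease prevalence is nearly equal, at 10 of 19 males and 11 of 20 females, and sodium is little affected by vitellogenin. Pooling should therefore mainly add scatter.

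Standardisation then preserves the ordering of each input, but the network can lose some severity information. If trained on healthy versus diseased labels, its output flattens towards the maximum for obvious cases. This compresses differences among severe cases, while mild cases, lying closer to healthy chemistry, remain nearer the boundary. Averaging roughly six held-out predictions per fish smooths variation between fits without systematically changing that order.

Severely affected fish should therefore receive higher pansteatitis scores on average. Mildly affected fish should score between them and healthy fish, with some overlap, and will be the cases most often missed. The scores give a rough ranking of severity rather than a calibrated lesion grade.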